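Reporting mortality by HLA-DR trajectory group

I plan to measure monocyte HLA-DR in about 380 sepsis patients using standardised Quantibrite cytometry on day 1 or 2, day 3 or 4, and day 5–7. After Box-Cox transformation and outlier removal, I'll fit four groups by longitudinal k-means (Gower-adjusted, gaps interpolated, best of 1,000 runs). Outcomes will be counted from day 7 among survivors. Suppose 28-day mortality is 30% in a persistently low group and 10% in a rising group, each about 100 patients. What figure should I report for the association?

Longitudinal k-means groups patients by the distance between their values across the three windows. Sampling a day or two earlier or later could move some borderline patients, but that variation is generally small beside the separation between persistently low and recovering HLA-DR. Unless timing tracks prognosis, it would tend to blur the contrast slightly. Counting deaths from day 7 also means that the trajectories precede the outcomes.

Report an unadjusted risk ratio of 3.0 (95% confidence interval approximately 1.6–5.8) for death by day 28 among day-7 survivors, comparing persistently low with rising HLA-DR. Alongside it, give the absolute risks of 30% and 10%, a difference of 20 percentage points (approximately 9–31).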